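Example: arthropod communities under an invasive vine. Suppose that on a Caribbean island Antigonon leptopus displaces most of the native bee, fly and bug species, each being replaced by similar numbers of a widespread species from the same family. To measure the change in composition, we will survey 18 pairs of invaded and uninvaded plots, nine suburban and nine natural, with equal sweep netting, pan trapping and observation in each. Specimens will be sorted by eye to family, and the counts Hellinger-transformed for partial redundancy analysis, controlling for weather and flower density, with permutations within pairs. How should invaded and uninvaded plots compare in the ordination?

The ordination sees only the table it is given, and here each column of that table is a family. Sorting to family is often adequate, because disturbance commonly shifts whole families up or down. It fails when the change happens within families, which is exactly what we have supposed.

Imagine an uninvaded plot with 40 native halictid bees, and its invaded partner with 5 natives and 35 of a widespread halictid. Most of the fauna has been replaced, yet both plots are recorded as 40 Halictidae. The same happens for the flies and bugs.

The Hellinger transformation takes the square root of each family's share of the plot total, so similar counts remain similar. Controlling for weather and flower density and permuting within pairs both help to isolate an invasion effect, but neither can recover distinctions lost at sorting. More plots would not help either.

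To detect the replacement, we would need to keep the specimens and identify at least the bees, flies and bugs to species, or to consistent morphospecies checked by barcoding. Deciding which are native would also require names.

As planned, invaded and uninvaded plots should overlap broadly in the ordination, with invasion explaining little variation and probably testing as nonsignificant, even though most of the native species have been displaced.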